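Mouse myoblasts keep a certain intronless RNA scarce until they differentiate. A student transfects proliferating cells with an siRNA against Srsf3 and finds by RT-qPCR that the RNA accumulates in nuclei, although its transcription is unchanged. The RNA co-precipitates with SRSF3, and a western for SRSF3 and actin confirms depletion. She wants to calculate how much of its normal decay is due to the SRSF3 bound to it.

At steady state, nuclear abundance is R = s/(k + e), where s is the synthesis rate and k and e are the rate constants for decay and export.

As a simple model, write k = N(a + bS). Here N is the activity of the exosome adaptor NEXT, S is SRSF3 occupancy, a describes basal targeting and b describes recruitment by SRSF3. With constant synthesis and negligible export, and with 0 marking control and 1 knockdown:

R₁/R₀ = (N₀/N₁) × (a + bS₀)/(a + bS₁).

Crediting the whole rise to bound SRSF3 assumes that N stays constant. Yet halving N doubles R even when b is zero. In HeLa cells, SRSF3 knockdown does lower the NEXT subunits RBM7, ZCCHC8 and MTR4. The size and mechanism of that loss are unsettled, and myoblasts need their own check. The procedure follows from the unknowns.

1. To assess N, blot every sample for all three subunits, SRSF3, the core exosome subunit RRP40 and actin. This matters most. Include any partner knockdowns, because these proteins depend on one another.
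2. Quantify against diluted control lysate, since a missing band need not mean zero protein.
3. Examine the mRNA abundance and splicing of any reduced partner. Normal mRNA does not overrule the blot.
4. Because amount is not activity, measure a promoter upstream transcript in nuclear RNA, with RRP40 knockdown as the positive control. A rise suggests generally impaired decay.
5. Test specificity with independent siRNAs and with SRSF1 and SRSF7 knockdowns. Agreement among siRNAs cannot separate N from S.
6. Restore lost partners and reblot. Adding MTR4 alone may leave N low.
7. Vary S alone by mutating the binding sites in undepleted cells. Measure decay in both compartments, since SRSF3 also affects e.

If N falls or is unknown, the fold change cannot give the direct share. It supports only that SRSF3 promotes turnover, directly or indirectly.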